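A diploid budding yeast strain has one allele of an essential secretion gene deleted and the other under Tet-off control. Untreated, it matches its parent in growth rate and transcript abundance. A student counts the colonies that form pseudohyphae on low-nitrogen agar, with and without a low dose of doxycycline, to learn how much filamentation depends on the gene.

1. Score filamentation alongside the parent and a native-promoter add-back, each with and without drug. Why does this come first?

The untreated strain has lost an allele and native regulation, so it may already filament poorly despite normal growth and RNA.

2. What should be calculated?

Multiply untreated/parent by treated/untreated for the total effect, correcting for any drug effect on the parent. The student measured only the second factor.

3. Could the gene matter if doxycycline changes nothing?

Yes. An untreated defect that the add-back repairs implicates it.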